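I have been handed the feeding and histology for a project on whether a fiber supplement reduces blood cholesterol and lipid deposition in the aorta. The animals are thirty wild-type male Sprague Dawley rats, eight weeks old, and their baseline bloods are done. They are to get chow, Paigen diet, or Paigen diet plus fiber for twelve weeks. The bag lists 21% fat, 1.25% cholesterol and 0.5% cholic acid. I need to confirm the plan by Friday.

Does that recipe suit these animals? I know it can wipe out a group of ApoE knockout rats inside two weeks, abruptly and apparently from fluid in the lungs, and that ApoE2 rats are also vulnerable. With either line I would use chow, or first pilot something milder for survival. But the likely cause is their defective lipoprotein clearance. Mine are wild-type, with working ApoE, and such rats manage this feed for months. I can go ahead as written.

Results do differ between labs, so I will check through our normal health rounds and scheduled bloods that ours are coping.

My real difficulty will be finding much plaque in a normal rat. The root is the best place to look, so I will cut ten frozen sections about 180 µm apart through the valve, stain with Oil Red O, and average 100 × stained plaque area / root area for each animal. Paigen against chow will show whether there is anything for fiber to reduce. I will confirm the start date today.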